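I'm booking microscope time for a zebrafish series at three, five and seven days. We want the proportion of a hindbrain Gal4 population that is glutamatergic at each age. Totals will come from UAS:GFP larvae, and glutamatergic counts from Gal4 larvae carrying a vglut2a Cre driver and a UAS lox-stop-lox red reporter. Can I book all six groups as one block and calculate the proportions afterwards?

Your schedule commits everything to a comparison between two reporters that never meet in one animal. A genetic design may say "A and B" on paper without the cells it reveals all falling within those that another reporter reveals for A.

If your red transgene shows neurons that UAS:GFP doesn't, the glutamatergic proportion will be too high and the remainder too low. Should the discrepancy vary with age, you could mistake it for a developmental change.

In flies, flip-out intersections can apparently label many cells outside the counted parent pattern. The evidence is narrow and the cause unknown, so for your fish this is only a suspicion. Still, neither a ratio nor a difference is justified until you know that one set sits inside the other.

Book a short pilot first, with Gal4, Cre and both reporters in the same larvae, and look at each age. If the sets are nested, every red neuron should also be green. Better still, use that combined genotype for the main block, which leaves only three groups. In each larva, divide double-labelled neurons by all green neurons, report this as the fraction marked by the Cre intersection, and tally red-only cells separately.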